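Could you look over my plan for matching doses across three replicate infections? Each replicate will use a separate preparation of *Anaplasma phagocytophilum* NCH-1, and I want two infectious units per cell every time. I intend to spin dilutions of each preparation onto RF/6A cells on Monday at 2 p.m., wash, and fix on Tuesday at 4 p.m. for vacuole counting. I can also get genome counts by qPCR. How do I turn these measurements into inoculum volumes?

Make one addition to your schedule: put chloramphenicol in the titration wells on Tuesday at 6 a.m., 16 h after infection. Vacuoles begin discharging their bacteria at about 18 h. By your 26 h fixation, many original vacuoles will have emptied and small secondary ones will have appeared. Expect roughly a quarter of the count you would get with release blocked, which would lead you to add far too much inoculum. Multiplying by four is no substitute, since the gap probably changes with fixation time.

1. Briefly sonicate each preparation and use it at once. Free bacteria lose about half their infectivity in an hour in medium at 37°C. Genome counts do not fall with it, so qPCR cannot set your dose.
2. Put duplicate twofold dilutions on confluent RF/6A cells in a 96-well plate, at 100 µL per well. This is time zero.
3. Spin for 3 min at 1,000 × g, then incubate for 1 h at 37°C in 5% CO₂.
4. Wash twice with warm Hanks solution and add antibiotic-free medium.
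5. **At 16 h, add chloramphenicol to 105 µM (34 µg/mL), and leave it on.** It keeps the vacuoles full and prevents reinfection through 26 h.
6. At 24 to 26 h, fix for 10 min in ice-cold methanol. Stain with DAPI and P44 antiserum.
7. Count double-positive vacuoles in four 40× fields per dilution. Use wells with fewer than 50 per field, in the range where each dilution halves the count.

The titer in units/mL is mean vacuoles per field × (well area ÷ field area) × fold dilution ÷ 0.1 mL.

Handle the experimental inoculum just as you handled the titrated sample, so that the titer applies to it. For each replicate, the volume to add in mL is twice the number of cells divided by that preparation's titer.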